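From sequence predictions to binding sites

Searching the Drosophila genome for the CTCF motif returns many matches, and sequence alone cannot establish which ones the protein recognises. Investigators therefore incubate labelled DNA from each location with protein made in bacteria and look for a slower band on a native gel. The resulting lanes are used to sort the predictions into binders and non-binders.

Perform this screen with the whole of CTCF fused to GST, which E. coli can produce in active form. Although the eleven zinc fingers recognise the motif, in isolation they can fail to shift true sites, so a negative obtained with them decides nothing. Confirm that the roughly 120 kDa fusion is intact, start at 0.2 µg per reaction, and include tag-only and unrelated-DNA controls. Classify a prediction as a non-binder only when increasing amounts of the whole protein shift a known site while leaving the candidate unmoved.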